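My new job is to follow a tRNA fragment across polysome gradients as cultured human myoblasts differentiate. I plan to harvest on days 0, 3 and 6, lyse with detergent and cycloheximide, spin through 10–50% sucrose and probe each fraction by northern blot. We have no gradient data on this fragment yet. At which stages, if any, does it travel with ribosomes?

An empty polysome region would be hard to interpret. A small RNA can associate with ribosomes in cells and still run light in a native gradient, so I need a pilot before committing the time course.

I'll give parallel dishes 0, 0.5, 1 or 2% methanol-free formaldehyde for 10 minutes at room temperature, quench with 100 mM glycine, wash, and lyse with detergent and sonication. The series must reach 2%, since customary lighter fixation could retain too little. For each dose I'll record lysis yield and divide the signal at 40S or heavier by the whole gradient's signal, both for my fragment and for an unrelated cytoplasmic small RNA of similar abundance.

If the fragment already runs with ribosomes unfixed, I'll stay native. If it alone shifts, I'll take the lowest dose with nearly maximal retention and good lysis, even if the peaks broaden. Matching shifts would suggest trapped bystanders and call for less fixative. If neither moves, I can't claim association.

I'll report comigration at each stage, and back any association seen after fixation with a pull-down from unfixed cells.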